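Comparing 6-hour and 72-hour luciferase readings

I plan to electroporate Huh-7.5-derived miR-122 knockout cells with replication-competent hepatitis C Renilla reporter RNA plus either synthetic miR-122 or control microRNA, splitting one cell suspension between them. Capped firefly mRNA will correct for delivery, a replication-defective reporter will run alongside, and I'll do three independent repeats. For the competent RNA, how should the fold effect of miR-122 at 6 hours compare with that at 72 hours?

At 6 hours, almost all the Renilla comes from translation of the RNA you delivered, because little new viral RNA has been made. By binding the two sites near the 5′ end, miR-122 protects that RNA from exonucleases and favors a translation-competent IRES fold. These effects are real but modest, since the genome can still be translated without miR-122. The competent and defective reporters should therefore look much alike at this point.

By 72 hours, the input RNA and the luciferase made from it have largely decayed, so the signal depends on replication. With miR-122, the early advantage compounds over successive rounds of RNA synthesis, and the signal climbs or stays high. Electroporated duplex normally persists long enough in Argonaute to support this. In knockout cells given control microRNA, an ordinary HCV genome replicates very poorly, and its signal should fall toward that of the defective reporter.

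Could unequal delivery distort the comparison? Splitting one suspension removes most of the variation between cells, and firefly corrects for the remaining pulse-to-pulse differences, which are small beside the expected late effect. The firefly signal will have faded by 72 hours, so use each electroporation's early reading to normalize both time points. If the late control signal reaches instrument background, report that fold effect as a lower bound.

The exact numbers depend on your construct and how well the cells support replication, but the direction is clear. **The fold effect should be far larger at 72 hours: roughly two- to fivefold at 6 hours, compared with roughly a hundredfold or more at 72 hours.**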